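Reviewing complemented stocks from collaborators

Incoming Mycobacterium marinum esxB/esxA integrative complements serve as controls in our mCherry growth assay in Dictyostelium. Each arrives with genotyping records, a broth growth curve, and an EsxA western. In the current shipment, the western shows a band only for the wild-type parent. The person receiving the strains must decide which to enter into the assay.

1. Retain genetically correct clones that grow normally in broth, even without bands. Intracellular growth appears to need less EsxA than blots detect.
2. Provisionally expect roughly wild-type growth, because a visible parental band does not show that small, sufficient amounts would be seen.
3. Test two or three preselected clones beside wild type and the deletion mutant in at least three independent infections, since the evidence is limited and some may fail.
4. Calculate (complement − mutant)/(wild type − mutant) from fluorescence fold changes at a preset time. Values reproducibly near one establish growth rescue.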